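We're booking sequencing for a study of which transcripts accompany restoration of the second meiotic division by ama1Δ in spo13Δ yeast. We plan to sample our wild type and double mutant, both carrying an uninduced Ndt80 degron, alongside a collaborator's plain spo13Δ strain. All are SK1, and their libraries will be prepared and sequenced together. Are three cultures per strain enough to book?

Batch effects would be most people's concern, but processing everything together deals with those.

The count depends more on a second difference within your key contrast: only one side has a tagged regulator. Tags can deplete proteins, and since mutants may feel a loss that normal cells shrug off, a tagged wild type cannot correct for it.

Ndt80 is a transcription factor, and the degron drops its level about tenfold without auxin or TIR1. That alone gives roughly half of spo13Δ cells a second division. You would ascribe both the rescue and any tag-driven expression changes to ama1Δ.

Before booking, make tagged spo13Δ and an untagged double mutant. Score divisions in wild type, both singles and the double, with and without the tag, and compare Ndt80 at matched stages using an antibody to Ndt80 itself. Then budget at least twelve cultures: spo13Δ and the double, in both backgrounds, in independent triplicate. Estimate the effect of ama1Δ only between strains with the same NDT80 allele.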